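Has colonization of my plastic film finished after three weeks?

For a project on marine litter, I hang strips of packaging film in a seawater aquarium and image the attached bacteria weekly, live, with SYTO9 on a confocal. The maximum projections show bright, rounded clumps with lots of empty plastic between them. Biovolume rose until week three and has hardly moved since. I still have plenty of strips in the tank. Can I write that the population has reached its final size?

That curve isn't enough. A clump with a glowing rind and a dark middle looks solid in a maximum projection, but your software only adds up the rind. Bacteria could be accumulating inside with little effect on biovolume, however empty the surrounding plastic is.

Open the orthogonal viewer and look through your fattest clumps in XZ and YZ for each week. Then cut each new strip in two. Image one part, and sonicate, scrape and rinse the other into filtered seawater. Count the suspension by flow cytometry with SYBR Green I, checking that clumps have broken up. Cells per area is concentration times total liquid volume, divided by the plastic area sampled.

If you find hollow clumps and climbing counts, report continued colonization and present biovolume as a minimum. Intracellular ATP makes a good second check. If the clumps are bright throughout and counts hold steady, your plateau is credible.

I can't say how readily your marine community stains, and dark middles can also be cavities or light loss. That is why you need counts from the same strips.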